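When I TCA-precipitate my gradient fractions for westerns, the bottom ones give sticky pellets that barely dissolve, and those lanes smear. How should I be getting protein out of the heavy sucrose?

The likeliest culprit is sucrose carried into the pellet, since dense, viscous fractions pellet and drain poorly. Dilute every fraction with at least three volumes of cold water, add sodium deoxycholate to 0.02% as a carrier, then add TCA to 10 to 15%. Leave on ice for 30 to 60 minutes and spin at 16,000 g for 20 minutes at 4°C. Remove all the liquid and wash twice with 1 ml of cold acetone, breaking up the pellet each time.

Air-dry for only about five minutes, because overdried pellets barely dissolve. Shake in 2x sample buffer for 10 minutes at 70°C. If the dye turns yellow, acid remains, so add 1 M Tris base a microlitre at a time until it is blue.

To check the cause, precipitate equal amounts of lysate from plain buffer and from your heaviest sucrose. If only the sucrose sample smears, dilution should fix it. If both do, suspect acid, overdrying or coprecipitated RNA. For RNA, treat with RNase A before adding TCA.

Should the pellets stay stubborn, dissolve them in 8 M urea with 2% SDS at no more than 37°C, or switch to methanol-chloroform precipitation of the diluted fractions. For ribosomal proteins and other abundant targets, you can often skip precipitation and load 15 to 20 µl directly in sample buffer.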